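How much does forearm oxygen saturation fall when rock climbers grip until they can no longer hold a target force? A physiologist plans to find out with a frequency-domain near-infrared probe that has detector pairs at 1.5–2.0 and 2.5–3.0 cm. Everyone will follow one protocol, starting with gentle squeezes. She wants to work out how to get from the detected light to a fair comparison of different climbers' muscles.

Most people would first compare the two pairs and, if they agreed, conclude that surface tissue had cancelled out. Following the light shows why that fails.

The instrument uses slopes against distance. Leaving aside a known geometric term, amplitudes A1 and A2 at distances r1 and r2 give

slope = (ln A2 − ln A1)/(r2 − r1).

A thin absorber multiplies both amplitudes by the same factor k. Since ln(kA2) − ln(kA1) = ln A2 − ln A1, the slope is unchanged. Millimetres of fat, however, occupy part of the volume that both pairs sample, so they cannot be treated as a common dimming factor.

Now write each pair's measured fall as the muscle's fall plus an error. Subtracting one measurement from the other leaves only the difference between the errors, which can be zero even when both are large.

In the rectus femoris of lean athletes cycling to exhaustion, these pairs do agree, yet falls calculated from all separations together are smaller in people with thicker fat. Why should that be? Probably fat dilutes the muscle's change about equally at both pairs, although those people may truly desaturate less because of sex, fitness or workload reached. The decision is the same either way, since interpreting their differences requires knowing the thickness.

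The pattern isn't established for the forearm, so look for it directly:

1. Measure fat at the probe site in every climber, however lean, using skinfold calipers.
2. Calculate each fall as saturation during gentle squeezing minus saturation at exhaustion.
3. Plot fall against thickness, comparing climbers of the same sex and similar fitness where possible.
4. Fit a slope with its confidence interval. Take reassurance from a flat line only if that interval is tight.
5. If the line slopes downward, first try matching climbers on thickness or adjusting for it, and report how much of their difference remains.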